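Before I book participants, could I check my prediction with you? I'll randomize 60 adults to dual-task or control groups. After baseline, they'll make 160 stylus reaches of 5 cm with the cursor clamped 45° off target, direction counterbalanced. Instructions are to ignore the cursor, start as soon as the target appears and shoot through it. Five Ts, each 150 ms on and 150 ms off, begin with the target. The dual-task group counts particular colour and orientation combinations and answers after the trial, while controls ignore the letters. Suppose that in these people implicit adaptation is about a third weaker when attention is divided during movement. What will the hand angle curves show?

The main thing I would consider is whether people could count first and reach afterwards, leaving attention undivided during movement. Your stream lasts 1.5 seconds, while a prompt 5 cm shooting reach should start at roughly 300 to 500 ms and finish within another 150 to 300 ms. Movement and cursor feedback therefore fall around the second and third letters. Escaping the overlap would take a delay of about a second on most trials, against your instructions. Ordinary dual-task slowing of perhaps 100 ms comes nowhere near that, and your reaction times will reveal anyone who waits. Both groups also see the letters, so visual stimulation is matched.

I would expect both curves to start near zero and drift away from the clamped cursor, rising quickly over the first few dozen reaches and then flattening. Once you align the signs for the two clamp directions, the dual-task curve should rise more slowly and end at about two thirds of the control level. As a rough guide, that means 15 to 21° for controls and 10 to 14° with the dual task. The gap should persist to the end, because the clamped error never shrinks as people adapt.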